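Equal scanner noise with the lights on and off would, on a hasty reading, clear the lighting of blame. But in deuterium imaging, dark lamps can still interfere, probably because their power supplies remain live. The proper reference is the circuit cut at its breaker.

My other reading concerns glycoproteins treated with periodate to destroy their sugars. Some sugars survive, and one sugar-binding receptor can even bind better, possibly because inner sugars become exposed. Calling that binding sugar-independent would repeat the scanner error of mistaking something disabled for something gone.

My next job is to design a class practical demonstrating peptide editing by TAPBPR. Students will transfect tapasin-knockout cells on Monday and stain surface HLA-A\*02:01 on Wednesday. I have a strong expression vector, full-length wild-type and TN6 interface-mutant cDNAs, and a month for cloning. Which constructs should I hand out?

I too would be taking my zero from something still present, and whatever it can still do will lift the baseline. TN6 is my dark lamp, or my oxidised protein. It loses binding to folded MHC-I, but its native anchor keeps it largely in the ER and Golgi, where it probably chaperones nascent molecules. Students would see rescue broadly like wild type and decide that the interface is irrelevant.

Empty vector gives me the equivalent of the breaker, but that only exposes the problem. To make rescue a useful proxy for editing, I need a fact neither analogy supplies: it becomes TN6-sensitive when TAPBPR can reach the surface. I'll fuse both luminal domains to the HLA-G transmembrane domain and hand out those chimeras, the native pair and empty vector. Beforehand, I'll check that chimeric wild type rescues and chimeric TN6 stays near vector.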